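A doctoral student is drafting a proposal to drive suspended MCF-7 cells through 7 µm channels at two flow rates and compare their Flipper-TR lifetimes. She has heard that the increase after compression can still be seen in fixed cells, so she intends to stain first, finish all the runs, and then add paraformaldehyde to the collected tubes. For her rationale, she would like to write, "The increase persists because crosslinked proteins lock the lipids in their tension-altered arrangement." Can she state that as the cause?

No, that sentence turns a possibility into a fact. She can say outright that suspended MCF-7 cells, stained alive and promptly fixed after compression or hypoosmotic shock, have longer lifetimes than identically fixed controls. For the explanation, she could write: "The increase is likely to reflect tension-altered lipid packing at fixation, conceivably held by crosslinked proteins, although a different action of fixative on swollen or porated cells could also produce it."

Her schedule needs the bigger correction. The rise is around ten percent with fixation a minute after compression, and it vanishes when fixation is put off for a further ten. Tubes left waiting until the last run would have different recovery times, which could be mistaken for an effect of flow rate.

She should label living cells for 40 minutes at 37 °C with 1 µM Flipper-TR. Before using the chip, she should place some in 1× PBS and some in 0.5× PBS, then image half of each while fixing the other half. A higher hypoosmotic reading in both cases clears her to proceed. Otherwise, she needs live imaging.

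At each flow rate, she should collect a brief fraction, fix part at one minute and fix the rest ten minutes afterward. Uncompressed cells and the osmotic pair go alongside. All receive 4% paraformaldehyde at room temperature for 15 minutes and then two washes with PBS. It is prudent to avoid permeabilizing them and to image without much delay.

After settling the cells on poly-L-lysine, she should image their equatorial membranes, fit a double exponential and report the component supplying most photons. Results belong on a scale relative to the fixed controls, with no conversion through a live-cell calibration. The osmotic pair does not provide absolute tension either.

She should submit the proposal with the revised sentence and with every tube fixed on its own timer.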